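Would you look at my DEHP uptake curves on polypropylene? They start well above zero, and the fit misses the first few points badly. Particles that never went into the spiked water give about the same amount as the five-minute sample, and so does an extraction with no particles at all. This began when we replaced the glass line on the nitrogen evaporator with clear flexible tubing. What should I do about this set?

The new tubing is almost certainly the source. Clear flexible tubing is often PVC plasticised with DEHP, and your particle-free blank shows that the contamination enters during workup. I would treat this set as provisional and repeat at least the early points.

1. Refit the glass line, or use clean stainless steel, copper or PTFE. Solvent-rinse the needles and everything downstream, and replace any gas trap there.
2. Evaporate three solvent blanks for the usual time, and compare them with one through the suspect tubing and with unevaporated solvent. If they stay high, check the solvent, caps and injector septum, and bake nonvolumetric glassware at 400 °C for four hours.
3. Salvage the existing data only if you have several consistent blanks from the same batches. Subtract their mean mass per extract before dividing by particle mass, and flag results less than ten blank standard deviations above that mean as unquantifiable. Your five-minute sample is indistinguishable from background.
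4. If blanks are few or variable, repeat the whole series, since contamination can vary with evaporation time and position. Reinjecting the extracts will not help, but retained unextracted particles can be processed afresh.

A fitted intercept can give a provisional rate, though it may hide real rapid uptake. Next time, include three procedural blanks per batch, and consider spiking with deuterated DEHP if you use mass spectrometry, which sidesteps laboratory background.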